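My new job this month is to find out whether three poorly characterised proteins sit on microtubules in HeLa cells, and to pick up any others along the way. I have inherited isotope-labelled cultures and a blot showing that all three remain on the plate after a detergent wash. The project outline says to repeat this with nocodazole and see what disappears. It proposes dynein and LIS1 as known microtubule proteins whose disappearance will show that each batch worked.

First I need to ask what else stays on that plate. Nuclei do, and they can acquire proteins during treatment. Nocodazole tends to push residual dynein, LIS1, dynactin and BICD2 up even as tubulin collapses, apparently because they settle on the nuclear envelope. The outline could therefore have me discarding good batches. Every signal I measure changes by whatever other structures gain, less whatever microtubules lose.

I'll pass batches on loss of tubulin plus EML4 instead, and I won't normalise to dynein either.

For dosing, I'll try 6 µM nocodazole for an hour and adjust by tubulin staining, accepting a few stable survivors. Parallel plates get vehicle, or 6 µM taxol for 30 minutes. Each then gets five minutes at 4°C in 100 mM PIPES pH 6.9 with 5 mM MgCl2, 1 mM EGTA, 30% glycerol, and NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% apiece. What remains goes into 8 M urea.

Once the control blot passes, I'll pool equal amounts of labelled residues and compute normalised log2(drug/vehicle) over replicates. Starting from the proteins most depleted by nocodazole, I'll slide a ten-protein window down the ranking, testing for microtubule annotation enrichment. My list ends where that vanishes for ten windows running. Taxol enrichment is only a bonus, given that real binders like EB3 and MAP4 get displaced.

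If my three fall, they are plausible binders. If they rise, especially alongside partners, I'll suspect a move elsewhere. Neither a rise nor a steady signal rules them out, and weak binding may not survive the wash.

Finally, I'll image each candidate and DYNC1LI1 with and without drug, before and after detergent, starting at the nuclear rim for any risers. That check matters because the fractionation pattern comes from a single human line, some partners' relocation is inferred, and cell-cycle stage may affect it.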